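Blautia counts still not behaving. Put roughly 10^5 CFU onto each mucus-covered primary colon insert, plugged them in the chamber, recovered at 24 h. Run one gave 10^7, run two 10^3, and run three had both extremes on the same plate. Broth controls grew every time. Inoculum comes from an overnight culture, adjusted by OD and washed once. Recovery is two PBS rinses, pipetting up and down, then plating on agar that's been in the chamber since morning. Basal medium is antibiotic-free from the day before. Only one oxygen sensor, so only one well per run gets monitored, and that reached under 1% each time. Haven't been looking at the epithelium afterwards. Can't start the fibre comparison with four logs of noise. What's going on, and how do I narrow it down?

My best bet is oxygen leaking into some wells through a damaged monolayer or poorly seated plug. Both extremes on one plate point to individual wells, and one sensor can't clear the others. Even 1% may be too much for Blautia. If these are airlifted on Matrigel-coated 0.4 µm PET, healthy-looking sheets can break down once anaerobic and colonised.

Uneven recovery comes next, since PBS rinses can leave bacteria in the mucus. Residual oxygen in the PBS or agar could add to the losses, so I'll reduce both for 48 h and add 0.05% cysteine to the PBS. I'll also use a mid-log inoculum, washed anaerobically.

Next run, I'll use eight inserts:

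- I'll harvest two after 30 minutes and plate the inoculum alongside. Low or scattered counts here implicate handling or recovery.
- I'll check TEER on the other six beforehand, reseat the plugs, and image each whole membrane at 24 h, since dead-cell staining misses detached cells. Reduced apical medium with 1 µg/mL resazurin will flag gross leaks, though cells can also change its colour.
- I'll plate the rinses and the scraped, vortexed mucus separately, saving some of each for qPCR.

If low counts track damage or pink wells, I'll replace suspect plugs and set a TEER cutoff. If holes develop during exposure, I'll pilot 8 µm PET with a thin, anchored, dried collagen I film under the Matrigel alongside the current inserts. Large pores without the film prevent confluence. If the missing bacteria are in the mucus, scraping becomes standard. High qPCR with low CFU suggests growth followed by death, so I'd try a 12 h harvest. The fibre comparison can start once two runs agree within about half a log.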